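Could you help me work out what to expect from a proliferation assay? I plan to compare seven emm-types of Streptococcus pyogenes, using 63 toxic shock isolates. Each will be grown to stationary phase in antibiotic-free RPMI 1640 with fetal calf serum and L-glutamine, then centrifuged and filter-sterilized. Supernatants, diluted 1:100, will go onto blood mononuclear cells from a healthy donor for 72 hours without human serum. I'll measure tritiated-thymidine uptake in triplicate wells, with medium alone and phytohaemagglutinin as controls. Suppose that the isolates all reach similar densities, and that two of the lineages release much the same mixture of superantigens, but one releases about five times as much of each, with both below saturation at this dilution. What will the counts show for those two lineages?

Thymidine uptake reflects how many T cells are recruited and how vigorously they divide. Each superantigen engages very roughly 5–20% of T cells, and below saturation, more of the same mixture recruits more of that pool.

Donor HLA class II type and Vβ repertoire could change the ranking of lineages that make different superantigens. Your two make the same mixture, so the donor's preferences apply to both. They could alter the size of the gap, but erasing it would take a donor almost unresponsive to the whole mixture, which is unlikely.

The stronger supernatant might also carry more streptolysin O or other inhibitors. These would have to offset a fivefold greater stimulus, which is improbable after hundredfold dilution, with oxidation and serum cholesterol further inactivating streptolysin O. Superantigens, by comparison, act at roughly picograms to nanograms per millilitre. With only 1% spent broth added, nutrient depletion is negligible, and there is no human serum to supply neutralizing antibody.

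Expect clearly higher counts from the lineage that releases more, with both above medium alone. Because the response is roughly linear in log dose over its working range, the difference will probably be less than fivefold, perhaps 1.5- to threefold as a rough estimate.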